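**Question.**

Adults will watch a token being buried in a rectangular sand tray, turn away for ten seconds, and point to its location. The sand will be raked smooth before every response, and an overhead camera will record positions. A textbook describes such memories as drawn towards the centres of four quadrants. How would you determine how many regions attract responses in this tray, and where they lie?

**Model answer.** Marks in the sand might seem the main threat, but raking removes them.

The harder issue is that a ready-made description invites us to build the unknown into the analysis. A model given too few components makes those it has account for the rest. When brain-perfusion analysis omits the signal in cerebrospinal fluid, for instance, neighbouring grey matter inherits it and appears to receive too much blood.

Four fitted prototypes would likewise inherit the pull of any omitted regions. They could be misplaced and too few while seeming to confirm the textbook. This happens with dots in pictures, where attraction is graded and concentrated towards edges and vertices. A tray may well be similar, though only measurement can tell.

I would assume neither four quadrant centres nor four corners, and would estimate the entire density by serial reproduction. Starting from about 500 random sites, I would bury each token where the previous person pointed, using someone new to that chain for about 20 rounds, or until the distribution stopped changing. After checking that adjacent errors share a direction, I would smooth at about 0.025 of tray size and retain peaks that survive other widths and split halves. I would give their number as conditional on viewing time and smoothing.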